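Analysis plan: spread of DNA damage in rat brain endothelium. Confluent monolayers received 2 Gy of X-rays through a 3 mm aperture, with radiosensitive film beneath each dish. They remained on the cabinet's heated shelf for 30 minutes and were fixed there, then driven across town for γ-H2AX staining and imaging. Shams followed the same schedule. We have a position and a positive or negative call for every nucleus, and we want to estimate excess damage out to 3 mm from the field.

Moving live cultures after partial irradiation can lower bystander damage, probably because mixing dilutes the local messengers with which cells relay the signal. These monolayers lay still until fixation, so the drive came after all signalling had ended. We will therefore use the standard analysis, with no transport control or adjustment. We will locate the border from the film, bin nuclei by distance, calculate 100 × positive nuclei / total nuclei in each bin, and subtract the sham percentage. The profile will be reported as the undisturbed response at 30 minutes.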